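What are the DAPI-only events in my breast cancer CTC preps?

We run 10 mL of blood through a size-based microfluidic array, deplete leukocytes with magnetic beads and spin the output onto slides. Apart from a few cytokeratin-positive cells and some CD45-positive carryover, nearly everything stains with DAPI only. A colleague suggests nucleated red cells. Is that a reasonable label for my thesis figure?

Some may be, but the likelier leading class is bare nuclei. Having lost the plasma membrane, they evade both your beads and your surface stains. For existing slides, write that the events are probably a mixture of bare nuclei and fewer erythroblasts, with identities unconfirmed.

To settle it, stain new preps with fluorescent concanavalin A, which recognizes sugars on the nuclear envelope. Your cytokeratin protocol exposes internal membranes that also bind this lectin, so try applying it before fixation. Titrate on purified nuclei and intact cells, and make sure they remain distinguishable on the finished slide.

Include CD45/CD16, glycophorin A and CD41. Within the DAPI-positive, cytokeratin-negative population, accept events positive for just one of the four stains. Lectin identifies bare nuclei, CD45/CD16 leukocytes, and glycophorin A erythroblasts. Megakaryocytes need continuous CD41 and suitable morphology, since specks are attached platelets. Anything else stays unclassified.

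You may be able to name over 90% this way, although support across platforms is limited. Check the nuclei for missing cytoplasm in brightfield, and put healthy blood through the same procedure.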